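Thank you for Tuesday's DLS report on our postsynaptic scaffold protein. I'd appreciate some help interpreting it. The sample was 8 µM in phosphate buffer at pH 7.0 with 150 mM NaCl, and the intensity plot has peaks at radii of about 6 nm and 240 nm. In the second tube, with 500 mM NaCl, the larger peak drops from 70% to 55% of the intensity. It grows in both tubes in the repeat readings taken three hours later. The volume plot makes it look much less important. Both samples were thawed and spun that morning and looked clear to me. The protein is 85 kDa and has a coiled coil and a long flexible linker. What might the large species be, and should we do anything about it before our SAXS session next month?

The large species is most likely a small amount of aggregate that keeps forming after thawing. Reversible clusters are also plausible for a scaffold, but the modest salt effect and growth in both tubes favour aggregation. Large particles scatter so strongly that 70% of the intensity can represent very little mass, which explains the volume plot and clear samples. The 6 nm peak is reasonable for an extended monomer or dimer.

It is worth addressing, because even trace aggregate distorts low-angle SAXS data, and you will probably need more than your current 0.7 mg/mL.

1. Request SEC-SAXS now, as it separates large material immediately before measurement. Plan on roughly 50 to 100 µL at 5 mg/mL, subject to the beamline's advice.
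2. Run size exclusion and follow the main peak by DLS over a day, both cold and at room temperature. Compare a frozen aliquot to see whether thawing is responsible.
3. Dilute an aged sample. Clusters that disappear are reversible, while aggregates persist.
4. If it returns, try HEPES pH 7.5 with 300 mM NaCl, 1 mM TCEP and 3% glycerol, and test it at your SAXS concentration.

If only batch measurements are available, use freshly gel-filtered, unfrozen protein, spin it just beforehand, and measure three concentrations with the column buffer as the blank.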